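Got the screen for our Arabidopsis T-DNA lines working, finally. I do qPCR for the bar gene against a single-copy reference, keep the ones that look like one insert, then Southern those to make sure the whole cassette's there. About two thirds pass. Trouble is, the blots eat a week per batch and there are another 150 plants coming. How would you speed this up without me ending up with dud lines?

I'd put PCR ahead of the blots and only Southern your final few lines. Run overlapping PCRs across the cassette from just inside each border, with plasmid and wild-type controls, to catch truncations in a day.

Also add a qPCR target at the opposite end from bar, and keep plants reading one copy for both. That catches many extra partial inserts, which an intact copy would mask in ordinary PCR. A vector backbone PCR removes more duds.

Try this first on DNA from about 20 plants you've already blotted, including failures. If it misses those, they probably carry repeats or rearrangements, so keep blotting the PCR survivors.

Then check for 3:1 Basta segregation in about 100 T2 seedlings per line, and confirm expression, since intact inserts can still be silenced.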